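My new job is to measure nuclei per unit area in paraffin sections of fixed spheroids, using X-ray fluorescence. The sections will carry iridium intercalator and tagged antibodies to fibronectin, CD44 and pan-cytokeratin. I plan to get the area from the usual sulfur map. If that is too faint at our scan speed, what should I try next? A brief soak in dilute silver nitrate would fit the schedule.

I notice that I would be improving the denominator by treating the section that also supplies the numerator. That is harmless only if the second stain leaves the first alone. Separate peaks tell me nothing about this, since two reagents can end up in one deposit, which then shows in both maps.

My numerator is the number of iridium objects. Extra particles would make the spheroids seem more densely packed, and a handsome silver outline could persuade me that all was well.

In fact, silver nitrate on top of iridium intercalator can give flakes holding both metals, even with only five minutes at 10 µM. I don't know the mechanism, and I have no grounds to trust a weaker solution. So I will keep silver away and use the antibody maps. I'll rescale each between its 0.5th and 99.5th percentiles, clip to the range zero to one, and average the ones that stain well. Since X-ray imaging leaves the section in place, I can also stain it afterward with hematoxylin and eosin and align that image. My first fallback for area, though, will be the antibody composite.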